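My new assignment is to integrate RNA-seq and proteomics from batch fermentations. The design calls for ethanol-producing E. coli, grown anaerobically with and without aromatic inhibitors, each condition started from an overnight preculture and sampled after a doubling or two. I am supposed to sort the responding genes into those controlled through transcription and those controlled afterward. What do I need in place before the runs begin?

I need more than that one sample. A quarter to half of its biomass will come from the preculture, and although mRNA is renewed in minutes, most proteins linger until diluted. Most genes will agree anyway, but frmA and sulfur assimilation transcripts rise under these conditions with their proteins high on both sides. Simple sorting would call that post-transcriptional suppression.

My leading explanation is that the control arrives already loaded, given that untreated cells express these genes more strongly in stationary phase. I would give that up if a targeted assay found little of those proteins in the control overnight, or if the early gap survived seeding from precultures kept long in exponential growth. I would then favor a weak or sluggish protein response.

So I will assay FrmA and one sulfur assimilation protein in both inocula and try the two preculture types side by side, switching only if the control overnight is rich and the gap closes. I will also sample beyond fivefold growth, when agreement is better though incomplete. Until then, no gene goes in the post-transcriptional column.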